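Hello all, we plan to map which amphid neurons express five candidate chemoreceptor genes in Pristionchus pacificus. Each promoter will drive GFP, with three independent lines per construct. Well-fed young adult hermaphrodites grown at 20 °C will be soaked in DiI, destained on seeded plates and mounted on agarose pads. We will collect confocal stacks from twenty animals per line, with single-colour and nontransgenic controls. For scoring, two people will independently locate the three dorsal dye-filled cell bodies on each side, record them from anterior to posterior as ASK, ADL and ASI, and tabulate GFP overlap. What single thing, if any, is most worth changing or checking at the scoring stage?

We have sixty animals per construct across three lines, so mosaic expression is unlikely to hide a real site. Even if a neuron showed GFP in only a third of animals, we would see it about twenty times. Bleed-through and autofluorescence are covered by our controls. The cell bodies are a few micrometres across and confocal sections are around a micrometre thick, so we should also be able to distinguish true overlap from a neighbour lying above or below.

That leaves the step from a red cell to a name. The dorsal trio of ASK, ADL and ASI is the familiar C. elegans pattern. P. pacificus has counterparts of these neurons, but dye uptake need not be conserved cell for cell. We have some recollection that its filling pattern differs, possibly including weak or absent ASI staining, although that detail needs confirming.

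How much would such a difference matter? Neighbouring amphid somata sit roughly one cell diameter apart, so if one expected cell stays dark and a nearby one fills, we could still find three plausible cells and misname at least one. That error would recur in nearly every animal. More stacks would not average it out, and two scorers following the same rule could agree perfectly while both being wrong. Since the names are our result, this outweighs the other risks.

The thing to check, then, is whether the dorsal dye-filled cells really are ASK, ADL and ASI in this species. Before naming them, we should match their positions and processes in a few good stacks to the P. pacificus amphid anatomy, and build the scoring key from that, without requiring scorers to find three.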